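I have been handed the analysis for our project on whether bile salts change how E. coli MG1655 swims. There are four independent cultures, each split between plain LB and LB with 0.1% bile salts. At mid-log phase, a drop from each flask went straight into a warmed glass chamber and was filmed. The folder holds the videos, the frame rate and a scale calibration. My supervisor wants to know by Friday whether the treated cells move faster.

The main job is to track the cells and calculate each swimmer's speed as path length divided by elapsed time. I will use the same tracking settings throughout, and count the motile fraction separately so that stationary cells do not drag down the speeds.

Is there any reason to distrust a direct comparison? There would be if these were halos in 0.3% agar. Bile salts can weaken that gel even at 0.1%, letting colonies spread farther with no change in the cells. Moving pretreated cells onto bile-free plates gets around that, although their response might wear off before it shows.

These cells, however, were filmed in the broth they grew in. There was no gel to weaken, and the treated cells were still in bile during recording. I need neither a firmness check nor a transfer experiment.

I will average speeds within each flask, take the treated minus untreated difference for each of the four pairs, and report the mean difference with its confidence interval as the effect on swimming speed.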